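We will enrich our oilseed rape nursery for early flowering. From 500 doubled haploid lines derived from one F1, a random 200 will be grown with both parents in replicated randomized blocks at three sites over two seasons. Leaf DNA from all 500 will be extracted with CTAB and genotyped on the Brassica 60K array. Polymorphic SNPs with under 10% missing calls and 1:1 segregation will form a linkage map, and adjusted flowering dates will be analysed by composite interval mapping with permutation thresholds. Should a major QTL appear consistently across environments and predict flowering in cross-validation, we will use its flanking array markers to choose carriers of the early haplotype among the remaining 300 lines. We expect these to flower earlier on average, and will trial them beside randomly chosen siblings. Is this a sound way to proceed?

The prediction rests on carrying an effect estimated in 200 lines over to another 300, so we should check whether those groups differ in any systematic way. They come from the same F1, the split is random, and all are genotyped on one platform. Marker and QTL alleles therefore have the same linkage phase in both. Any selection during doubled haploid production affects both groups, and although filtering distorted markers could leave gaps in the map, that would mainly make us miss a QTL.

Oilseed rape does bring a particular difficulty, because array probes can detect related sequences in both the A and C genomes, and exchanges between those genomes can confuse marker positions. Here, though, we are building a linkage map from markers that segregate cleanly in this cross, so we need not trust their reference positions. Requiring the early allele at both flanking markers also means that, with a reasonably short interval, only rare double crossovers should mislead us.

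Next, flowering depends on winter cold and day length, so an allele that acts early in one setting might do little in another. Three sites over two seasons, with consistency required before selection, give reasonable protection for similar growing conditions. The estimated effect may be inflated because we chose the strongest peak, but that should be modest for a major QTL in 200 lines, and we predict only an earlier average. Other loci will make some carriers late without overturning that expectation.

The final comparison is also fair, since selected and random siblings will grow side by side. Roughly half the random group will carry the early haplotype, so we should expect about half the difference between the two homozygous classes. That is exactly the gain over unselected material that matters for your nursery.

I would go ahead as planned. Provided the QTL meets your stated conditions, I am confident that the risk of failing to enrich for earlier flowering is low.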